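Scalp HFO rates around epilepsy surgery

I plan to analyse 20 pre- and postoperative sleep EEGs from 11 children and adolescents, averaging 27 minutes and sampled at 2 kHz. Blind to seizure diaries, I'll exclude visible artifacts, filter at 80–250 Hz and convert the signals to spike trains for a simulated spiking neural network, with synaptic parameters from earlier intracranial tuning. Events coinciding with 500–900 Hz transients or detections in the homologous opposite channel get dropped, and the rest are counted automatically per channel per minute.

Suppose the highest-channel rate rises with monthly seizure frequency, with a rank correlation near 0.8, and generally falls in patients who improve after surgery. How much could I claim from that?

Let's imagine that the association proves misleading despite our blinding and artifact rejection, and work backwards. Could intracranial tuning have made the rates peculiar to this network? Scalp events are smaller and noisier, so absolute counts may well differ between detectors. However, the target is still a brief oscillation in the same band, and a general change in sensitivity largely preserves ranks. To manufacture a correlation near 0.8 and matching postoperative falls, the errors would have to follow seizure burden closely. With parameters fixed beforehand, poor transfer would more probably weaken the relationship.

Could residual muscle activity supply that link? It would have to survive sleep recording, visual exclusion and both rejection rules, then decline specifically in patients who improve. That seems unlikely as the main explanation.

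Our controls also cannot see changes in the skull. A craniotomy tends to increase local fast activity at the scalp, though, which would generally work against the fall we observe.

We can therefore claim that, in this cohort, the automatically measured highest-channel scalp HFO rate tracks seizure burden and generally falls with improvement after surgery. That supports it as a candidate noninvasive marker for monitoring disease activity. Our 20 recordings represent 11 patients, so the strength of the correlation is imprecise. We haven't established a clinical threshold, prediction of an individual's future outcome or localisation of the tissue to resect, but the association itself is a reasonable reading of the result.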